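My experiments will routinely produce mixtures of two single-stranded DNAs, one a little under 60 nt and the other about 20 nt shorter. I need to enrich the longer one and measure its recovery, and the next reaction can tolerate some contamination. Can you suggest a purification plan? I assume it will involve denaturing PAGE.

Set isopropanol between your strands' half-recovery points on SPRI beads, roughly 39% and 48% when PEG is 7.5%. Normal bead protocols can't separate such small DNAs, but this window preferentially captures the longer one.

For 41%, give each 50 µl sample 87 µl of bead suspension containing 20% PEG and 95 µl of isopropanol. Using your own buffer and beads, try each strand alone there and three points either side, measuring recovery fluorometrically. Increase isopropanol for yield or decrease it for purity. If the enrichment satisfies your next reaction, leave out PAGE.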